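Early differences can be erased while an experiment is still running. Moist feeds for insect larvae, for example, heat themselves on different schedules, probably through microbial activity and larval growth. One may overheat days before another warms, yet a thermometer at harvest finds them alike.

In bacteria making the brown pigment pyomelanin, the precursor can be plentiful as colour appears and almost gone once the broth is dark, probably because it oxidises. In each case, the final sample conceals what came before.

**Exercise**

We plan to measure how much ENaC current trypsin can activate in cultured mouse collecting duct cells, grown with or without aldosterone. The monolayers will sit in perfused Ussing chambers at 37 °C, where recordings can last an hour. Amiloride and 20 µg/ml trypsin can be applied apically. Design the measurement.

**Solution**

The recording may far outlast the response it is meant to capture, giving decay time to narrow any gap between groups. The two growth conditions are like the two feeds, and activated channels may be as fleeting as the precursor. A late reading could understate activation and make aldosterone seem irrelevant.

In native mouse tubules, trypsin-stimulated current usually peaks within 3–5 minutes and then recedes, probably through degradation. Some segments also gain current untreated, so early sampling alone is insufficient. Both behaviours need checking in monolayers.

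Begin with treated and mock time courses, cycling 4 µM amiloride throughout, every two minutes if the chamber allows complete washout. Then fix one reading time for all filters, keeping the tubule value of +3 minutes if the pilot supports it. Normalise amiloride-sensitive current to the last baseline cycle, at −1 minute, and subtract the mean normalised value of identically grown mock-treated filters at the same reading time.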